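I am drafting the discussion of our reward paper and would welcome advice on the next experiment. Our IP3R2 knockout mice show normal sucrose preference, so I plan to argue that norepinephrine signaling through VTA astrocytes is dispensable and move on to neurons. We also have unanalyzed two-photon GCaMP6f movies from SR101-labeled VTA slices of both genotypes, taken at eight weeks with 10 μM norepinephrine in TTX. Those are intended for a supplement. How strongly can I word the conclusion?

Your argument requires the deletion to have removed the astrocyte response, and in the VTA it may only reduce it. Analyze those movies before writing.

1. See whether your wild types respond. Almost all somata can do so at your dose, but findings differ across labs without a known cause, and even 40 μM can appear ineffective. If both genotypes are flat, you cannot credit the deletion. Run hippocampal astrocytes as a positive control.
2. Choose cells without reference to their activity, using SR101 and expression at 820 nm. For any new slices, acquire three baselines and a three-minute application at 920 nm.
3. Convert each trace to (F − F0)/F0, anchoring F0 before norepinephrine arrives. A running baseline could flatten a persistent signal and falsely support your argument.
4. Open a one-minute window when the entire field rises two standard deviations above its resting mean. Call a soma responsive if it passes four standard deviations above its own.
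5. Give most attention to peak height, area and time course. The great majority of knockout somata may respond, producing a prolonged elevation with about a third of the height and half the area of the large wild-type oscillations. Leave out peak frequency, which is unreliable for such traces. This picture is not widely replicated, so let your recordings decide whether it applies.
6. If a signal remains, test its source. Start 50 μM cyclopiazonic acid immediately after the first application, wash out the norepinephrine, and then reapply it. Compare the second-to-first ratio with that in slices given no blocker. Loss of the response points to stored calcium.

For now, write that sucrose preference did not detectably depend on IP3R2 under your conditions. You cannot exclude VTA astrocytes, because residual calcium release might support the behavior, and bath application may not reflect natural release. Before turning to neurons, test your question more directly by knocking down α1 receptors specifically in VTA astrocytes.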